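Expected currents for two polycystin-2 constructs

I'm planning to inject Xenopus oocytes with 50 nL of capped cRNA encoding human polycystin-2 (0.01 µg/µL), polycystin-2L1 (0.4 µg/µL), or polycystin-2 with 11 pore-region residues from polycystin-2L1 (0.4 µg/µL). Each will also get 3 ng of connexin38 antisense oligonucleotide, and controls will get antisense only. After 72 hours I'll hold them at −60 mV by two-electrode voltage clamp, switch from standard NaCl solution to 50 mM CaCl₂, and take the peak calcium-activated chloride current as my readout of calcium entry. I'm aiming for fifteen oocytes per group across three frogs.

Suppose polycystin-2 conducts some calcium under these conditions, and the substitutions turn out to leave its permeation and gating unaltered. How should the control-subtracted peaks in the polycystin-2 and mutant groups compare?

The mutant should give the larger control-subtracted peak, probably by a wide margin, even though its channels behave identically. You are injecting 40 times more of its RNA: 50 nL delivers 20 ng of mutant cRNA but only 0.5 ng of polycystin-2 cRNA.

Calcium entry depends on the number of surface channels, their open probability and the calcium flux through each open channel. Your supposition makes the last two equal, leaving channel number to set the difference. For the peaks to match, surface expression or the chloride response would have to be saturated already at 0.5 ng, or the mutant would have to be made or delivered far less efficiently. Nothing here gives a reason to expect either.

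The ratio need not be 40-fold. Translation and trafficking can level off, much polycystin-2 stays in the endoplasmic reticulum, and the chloride current responds nonlinearly to calcium. The low-dose polycystin-2 group may even be hard to distinguish from controls. Subtracting antisense-only currents removes background, and using three frogs covers batch variation, but neither corrects for dose. The result could easily be misread as the polycystin-2L1 residues increasing calcium permeability.

Inject the two constructs at matched doses, ideally over a short series, and measure surface protein by biotinylation or an extracellular tag. To claim altered selectivity, compare reversal potential shifts of the channel currents with the chloride current suppressed, since these are largely independent of channel number.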